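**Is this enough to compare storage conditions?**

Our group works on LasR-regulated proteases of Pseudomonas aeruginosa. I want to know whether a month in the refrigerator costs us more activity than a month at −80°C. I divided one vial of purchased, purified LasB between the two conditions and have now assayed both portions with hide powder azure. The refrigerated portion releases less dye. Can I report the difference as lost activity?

Yes, provided that the readings lie in the assay's usable range.

The time to distrust hide powder is when you are classifying culture filtrates from different strains. A lasR mutant can look normal on it despite weak casein and elastin digestion, so those two substrates should decide that kind of call. Other secreted proteases might maintain the hide signal, although that explanation is untested.

Your tubes contain a single purified enzyme from a single vial. There is no difference in strain background and no mixture of proteases, so dye release follows the activity of your LasB.

Run replicates of both portions together, with matching buffer, substrate mass, shaking and incubation time. Include a buffer blank and a dilution series of the frozen portion. Spin down the powder, read the supernatants at 595 nm and subtract the blank. Within the linear range, relative activity is 100 × refrigerated reading ÷ frozen reading. Report that percentage with its scatter, and state that the frozen portion is the reference, since freezing can also cost some activity.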